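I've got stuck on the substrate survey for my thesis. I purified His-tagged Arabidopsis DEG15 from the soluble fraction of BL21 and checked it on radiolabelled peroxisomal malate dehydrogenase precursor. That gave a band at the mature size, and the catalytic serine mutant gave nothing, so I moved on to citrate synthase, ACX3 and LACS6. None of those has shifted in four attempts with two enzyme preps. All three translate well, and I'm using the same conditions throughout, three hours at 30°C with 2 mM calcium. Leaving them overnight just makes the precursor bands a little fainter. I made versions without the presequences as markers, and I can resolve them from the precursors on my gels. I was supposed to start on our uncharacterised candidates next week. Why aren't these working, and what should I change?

My best bet is that your DEG15 is acting as a general protease without specific PTS2 activity, possibly through incomplete folding. The malate dehydrogenase junction is so susceptible in vitro that even an unrelated protease can give the mature product. Your serine mutant shows which enzyme cuts, but not that it is specific. All three others carry PTS2 presequences and should be substrates. Overnight fading probably reflects general degradation.

First, make citrate synthase and thiolase your deciding substrates. Run a threefold dilution series of fresh enzyme, since it can digest itself, sampling at 15, 60 and 180 minutes. Alongside, test all the precursors with wild-type and deg15 extracts, ideally from enriched peroxisomes, and with deg15 extract plus your enzyme.

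If only wild-type extract works, change the prep, preferably to transient expression in Nicotiana benthamiana. You could try induction at 16°C, a cleavable MBP fusion and gel filtration, assaying individual fractions, but every bacterial prep may fail. If your enzyme works once mutant extract is added, it probably needs a partner.

If the deciding substrates are cut weakly, try pH 7 to 8.5, fresh DTT and 0 to 10 mM calcium. Calcium favours the processing dimer, but may not rescue bacterial enzyme even with calmodulin. If wild-type extract also cuts only malate dehydrogenase, check your constructs' cleavage regions and use less translation mix.

Clone and translate the candidates next week, but hold the screen until both deciding substrates give mature bands absent from the serine mutant control, since negatives would be uninterpretable. Alternatively, compare processing of C-terminally tagged candidates in wild-type and deg15 plants by immunoblot.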